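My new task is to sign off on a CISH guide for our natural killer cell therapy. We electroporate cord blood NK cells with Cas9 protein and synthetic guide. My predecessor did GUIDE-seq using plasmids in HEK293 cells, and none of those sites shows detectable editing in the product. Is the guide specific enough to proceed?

A GUIDE-seq hit arises when a break forms in the discovery cells and captures a tag. A locus cut in our NK cells could have failed either step in HEK293, so my negatives clear only the listed sites. Before signing, I'll predict genomic matches with up to three mismatches over the 19 PAM-proximal bases and deep-sequence all of them, plus the original hits, in clinically processed NK cells against matched unedited cells. Little evidence says how common these omissions are, and measuring our own product is how I'll check.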